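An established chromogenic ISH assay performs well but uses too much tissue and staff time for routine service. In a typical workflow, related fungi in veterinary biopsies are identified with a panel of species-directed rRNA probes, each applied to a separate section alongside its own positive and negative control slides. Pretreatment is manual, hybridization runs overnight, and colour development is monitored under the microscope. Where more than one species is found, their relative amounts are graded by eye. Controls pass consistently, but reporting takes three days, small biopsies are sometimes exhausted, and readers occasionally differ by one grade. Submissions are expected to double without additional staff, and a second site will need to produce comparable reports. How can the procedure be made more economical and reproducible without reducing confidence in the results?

The largest saving would come from combining the probes on one section, with a different label for each species. Two or three haptens, such as digoxigenin, fluorescein and dinitrophenyl, can be detected with contrasting chromogens, so mixed infections are compared in the same field. The probes must share a stringency and be rechecked for cross-reaction as a mixture. Fluorescence suits larger panels, although fungal autofluorescence can interfere. If the probes prove incompatible, group them in pairs.

Replace the separate control slides with a section from a multi-core block containing each target species and negative tissue, mounted beside the biopsy. Keep one negative-probe section per case, and cut spares at the first sitting, because refacing wastes tissue. A spare can take a panfungal probe when visible fungi go unlabelled, with PCR and sequencing as the fallback.

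Next, test a two to four hour hybridization against overnight, and fix the time and temperature of digestion and colour development. An automated stainer saves the most labour if available, and scheduled batches are the cheaper alternative.

For grading, use shared reference images with defined percentage bands, and settle borderline cases by counting about 200 grid points over fungal elements. A probe may pass its controls yet miss fungi in a biopsy, so run the panfungal probe on an adjacent section in every case you grade. Grade each species against that total, report any shortfall beyond section-to-section variation as unassigned, and call a species predominant only if it clearly exceeds half the total.

Before switching, compare both methods on 20 to 40 archived cases covering every species, including mixed and sparse infections. Both sites should stain and score that set blind, then exchange a few cases quarterly.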